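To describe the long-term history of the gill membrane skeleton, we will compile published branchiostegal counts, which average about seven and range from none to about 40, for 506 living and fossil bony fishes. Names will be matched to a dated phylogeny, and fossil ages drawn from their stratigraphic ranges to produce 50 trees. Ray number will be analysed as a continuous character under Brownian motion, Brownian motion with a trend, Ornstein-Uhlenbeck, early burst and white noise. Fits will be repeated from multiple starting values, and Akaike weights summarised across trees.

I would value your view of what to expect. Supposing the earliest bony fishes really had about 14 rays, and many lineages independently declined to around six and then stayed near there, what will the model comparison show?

Ornstein-Uhlenbeck should take most of the Akaike weight, with an optimum near six and, if the root is estimated separately, an ancestral value near 14. Repeated decline followed by stability is what attraction to an optimum describes. The trend model may beat simple Brownian motion because the fossils record higher early counts, but it predicts continuing decline and ever-widening variance, so it will fit the plateau poorly.

Treating counts as continuous would matter if lineages piled up against zero, where the boundary could imitate an optimum. These settle six rays above it, and single-ray steps easily resolve a fall of eight, so the approximation should leave the ranking intact.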